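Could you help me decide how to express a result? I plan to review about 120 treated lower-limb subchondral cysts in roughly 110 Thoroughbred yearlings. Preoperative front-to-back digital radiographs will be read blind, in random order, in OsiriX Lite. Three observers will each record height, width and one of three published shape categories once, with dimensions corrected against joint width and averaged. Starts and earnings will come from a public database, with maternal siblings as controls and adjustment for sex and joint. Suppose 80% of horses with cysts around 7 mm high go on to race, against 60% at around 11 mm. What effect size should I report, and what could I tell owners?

Let's put the numbers up first. Going from 80% to 60% is a fall of 20 percentage points, or a relative chance of racing of 0.75. The odds go from 4 to 1.5, giving an odds ratio of about 0.38 across 4 mm, or 0.78 per millimetre if the trend is smooth.

Could subjective reading of the edges create or hide that? Suppose each observer is off by roughly 1 mm. Averaging three brings the random error to about 0.6 mm, which is small beside a 4 mm contrast. Everyone reads every image, so a habitually generous reader shifts all the cysts alike, and blind reading keeps errors from following the outcome. We would need errors of several millimetres to lose much of the association, so slight flattening is the likely cost. Shape categories are more vulnerable to disagreement, but our height result doesn't depend on them.

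We might also wonder whether height stands in for location, since joints differ in both cyst size and prognosis. Correcting against joint width and adjusting for joint address that reasonably well, provided we report the adjusted estimate and count each horse's outcome once.

So we would report the adjusted odds ratio for starting a race, about 0.78 per extra millimetre if adjustment changes little, alongside the predicted probabilities and their 20-point difference. For a rough sense of precision, two groups of 55 would give a 95% interval of about 3 to 37 points, though the fitted model should supply the real one. We could tell owners that, among treated yearlings, about eight in ten with 7 mm cysts raced, against six in ten with 11 mm cysts, and give the siblings' rate as a benchmark. Larger cysts carry a poorer outlook, but most of those horses still race. These figures do not establish the benefit of treatment or predict earnings.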